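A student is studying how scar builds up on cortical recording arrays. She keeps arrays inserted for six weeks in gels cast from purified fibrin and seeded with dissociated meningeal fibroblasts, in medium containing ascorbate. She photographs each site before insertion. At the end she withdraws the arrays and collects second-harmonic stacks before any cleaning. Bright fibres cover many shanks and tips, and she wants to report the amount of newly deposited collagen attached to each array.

**Question 1. When can collagen on a withdrawn array be something other than new growth?**

This happens when the device has passed through tissue that already contained collagen. In a brain, native pia can come away during removal and drape over the tips, where its second-harmonic signal can be mistaken for scar. One would then match its vessels to a pre-insertion photograph and use the recordings to judge whether the tips had penetrated.

**Question 2. Could that explain her images?**

It could not. Her gels began as purified fibrin and dissociated cells, so there was no pial membrane to pull out. The fibroblasts came from meninges, but the fibrillar collagen was laid down in culture. Her photographs are not needed to establish its origin.

**Question 3. How should she proceed?**

She should quantify it in the ordinary way. She keeps laser power, polarization, and detector settings constant, sets a background threshold using an array from a cell-free gel, and measures the collagen-positive volume on each electrode. She can report the total as newly deposited, adherent collagen.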